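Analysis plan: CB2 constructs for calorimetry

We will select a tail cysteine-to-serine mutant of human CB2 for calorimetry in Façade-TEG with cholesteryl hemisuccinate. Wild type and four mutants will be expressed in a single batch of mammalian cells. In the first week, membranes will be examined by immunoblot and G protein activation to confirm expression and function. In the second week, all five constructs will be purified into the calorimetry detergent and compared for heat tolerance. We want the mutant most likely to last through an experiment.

Base the selection on the second week's comparison of purified proteins, exactly as scheduled.

Beginning with membranes causes trouble when their stability determines which mutants get purified. For CB2, replacing the palmitoylated cysteine, C313, has little effect in membranes but sharply reduces stability in Façade-TEG with cholesteryl hemisuccinate. C320S is the poorer of the two in membranes and nearly matches wild type after purification. A membrane cutoff would therefore retain the wrong one. Here all five constructs reach purification, and the first week asks only whether each is present and working. No candidate is chosen or lost on membrane stability, so the schedule is sound.

The analysis will run in this order.

1. Record the immunoblot signal and unheated G protein activation for each membrane preparation. Report these as confirmation of expression and function, and leave them out of the stability score.
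2. Purify each construct under the same conditions, keeping CP-55,940 at 10 μM.
3. Measure the starting activity of each purified preparation from an aliquot kept on ice.
4. Incubate the remainder at 42 °C. Remove aliquots to ice at the same times for every construct, and assay their G protein activation together.
5. Subtract assay background and calculate retention as activity at each time divided by starting activity. Using each construct's own starting value keeps a low yield from being mistaken for low stability.
6. Plot retention against time with the replicate scatter, and order the mutants with wild type as the reference.

The five purifications needed for this ranking are already budgeted, and there is no reason to add membrane melting curves. We will carry out the membrane checks as written and advance the mutant with the best retention in detergent to calorimetry.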